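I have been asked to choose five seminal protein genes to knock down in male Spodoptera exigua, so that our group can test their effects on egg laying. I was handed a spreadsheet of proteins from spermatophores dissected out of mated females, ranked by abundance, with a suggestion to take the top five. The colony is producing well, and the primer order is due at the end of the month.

My shortlist needs proteins that males actually transfer, and these abundant ones could be hers. Subtracting virgin female proteins would lose shared ones. I'll uncouple fresh virgin pairs at five minutes, since each male can complete his spermatophore alone, then collect and snap-freeze the finished ones.

His own proteases apparently still cut proteins, so I'll extract with inhibitors and search for semi-tryptic peptides before reranking. The approach has been checked with only one protein, so I'll compare my candidates with the spreadsheet and virgin tracts from each sex before ordering primers.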